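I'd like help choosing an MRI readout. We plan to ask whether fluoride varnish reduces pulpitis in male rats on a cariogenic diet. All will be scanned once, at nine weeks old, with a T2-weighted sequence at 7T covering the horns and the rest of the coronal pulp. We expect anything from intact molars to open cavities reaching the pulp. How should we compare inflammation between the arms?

Open root apices often cause concern in young rats, but that applies before six weeks, and yours will be nine.

What matters more is that one readout must cover everything from health to severe disease. If a signal is already strong in health and doesn't climb with damage, a group average can hide a benefit or reverse it. Here, intact molars nearly always have bright horns, possibly through cusp wear, while exposed pulps lose signal. A varnish that prevents exposures could thus leave the treated arm brighter, and apparently more inflamed.

Compare patterns instead. A bright horn looks alike in sound teeth and under moderate caries, so it neither shows nor excludes early pulpitis. As inflammation advances, the bright territory grows without a detectably higher peak, and at its worst it forms a dark focus around the exposure. Stage the lesions by micro-CT, and learn the normal horn outline from sound nine-week-old teeth. Then have a blinded reader go through adjacent slices, classing each tooth as horn only, spreading or focally dark. Compare those proportions between arms, and use histology to confirm them and to detect early disease.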